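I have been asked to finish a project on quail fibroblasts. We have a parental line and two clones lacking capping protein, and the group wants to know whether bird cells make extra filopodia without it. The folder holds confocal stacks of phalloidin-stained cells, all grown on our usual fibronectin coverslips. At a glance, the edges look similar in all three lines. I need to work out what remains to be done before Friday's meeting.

These stacks cannot settle the question. On fibronectin, fibroblasts lacking capping protein can build heavy stress fibers and focal adhesions while showing no extra filopodia. That is untested in our quail line, so I need to vary adhesion myself. I will plate all three lines on bare glass, poly-L-lysine and fibronectin in the same serum, count filopodia per cell, and subtract the parental mean from each clone's mean within each surface. An excess confined to the weaker surfaces would point to masking, provided movies show those projections growing outward. My answer will name the surface.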